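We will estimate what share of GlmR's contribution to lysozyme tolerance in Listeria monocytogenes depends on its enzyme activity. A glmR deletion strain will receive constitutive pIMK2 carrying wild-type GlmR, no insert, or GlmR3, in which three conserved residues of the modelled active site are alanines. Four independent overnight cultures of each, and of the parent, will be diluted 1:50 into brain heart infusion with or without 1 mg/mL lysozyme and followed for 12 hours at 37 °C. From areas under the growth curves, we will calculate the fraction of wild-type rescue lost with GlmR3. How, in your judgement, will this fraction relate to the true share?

Let's follow a cell through the experiment. It spends the night making GlmR or GlmR3 from an integrated, constitutive construct, so there is no inducer to wait for and little prospect of losing the gene. We dilute it into fresh medium, where lysozyme meets its wall immediately. As growth resumes over the next hour or so, it needs UDP-N-acetylglucosamine to build and decorate new wall. It then has five or six doublings to complete under attack, so we are measuring it while GlmR's activity matters.

Now suppose our cell carries GlmR3. If the three alanines make the protein misfold or disappear, it loses any noncatalytic function too, and we overestimate the enzymatic share. How likely is that? Alanine substitutions in an active-site pocket usually leave the fold intact, and strong expression from pIMK2 gives us some margin. A twofold drop in abundance would probably matter little. We would need a severe loss, which is possible with three changes chosen from a model, but is the less likely outcome.

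Could the cell instead retain enough catalysis for overexpression to rescue it, making us underestimate the share? With one mild substitution we might worry, but removing three conserved active-site residues should leave very little activity.

Finally, our cell eventually reaches stationary phase, and slower cultures begin catching up. The area under the curve retains their earlier delay, but it blends lag, rate and yield, so intermediate fractions are approximate. Values near zero or one are much less affected, and the lysozyme-free curves let us account for ordinary growth defects.

We should therefore expect the fraction to approximate the true share, after normalising each strain to its untreated growth. If GlmR3 behaves like the empty vector, the likeliest reading is that essentially all the rescue requires enzyme activity. A blot showing comparable soluble GlmR and GlmR3 would secure that reading against the main source of overestimation.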